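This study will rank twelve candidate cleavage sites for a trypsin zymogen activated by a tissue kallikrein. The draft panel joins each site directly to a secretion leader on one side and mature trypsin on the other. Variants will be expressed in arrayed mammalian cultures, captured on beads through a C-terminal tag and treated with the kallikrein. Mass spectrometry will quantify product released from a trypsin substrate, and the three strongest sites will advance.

Product signal reflects the supply of activatable zymogen as well as site cleavage. Omitting trypsinogen's acidic propeptide can reduce expression and cut activity severalfold, whichever instrument reads it. We will therefore also build every variant with the complete propeptide between leader and site, preserving cleavage at the mature N-terminus.

Because the benefit is unproven for these sites, we will compare each pair for yield and, separately, activity per captured mass under enterokinase-free conditions. Ranking will use the propeptide-bearing panel by default. No site will be eliminated solely on its performance without the propeptide.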